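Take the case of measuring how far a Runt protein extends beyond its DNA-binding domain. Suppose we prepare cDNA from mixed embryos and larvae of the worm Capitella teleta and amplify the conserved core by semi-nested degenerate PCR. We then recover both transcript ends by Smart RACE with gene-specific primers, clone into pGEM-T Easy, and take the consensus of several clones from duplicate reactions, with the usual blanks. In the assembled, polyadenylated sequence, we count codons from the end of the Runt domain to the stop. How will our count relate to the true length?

It helps to follow the message through the procedure. Once extracted, it is no longer being spliced or translated, and it is copied from wherever the oligo-dT primer anneals, normally the poly(A) tail. Your 3' RACE product then runs from the known Runt core through the stop codon and untranslated region. A broken message generally loses the connection between core and tail and drops out, so degradation mostly costs yield. Incomplete copying at the 5' end would not affect your count.

The primer could instead anneal to an internal A-rich stretch. Within the untranslated region, that changes nothing. Within the coding region, it usually leaves a reading frame running into the apparent tail with no stop, which you would notice. It could mislead if the added adenines completed a TAA, but that stop would sit right at the tail. A stop followed by a proper untranslated region excludes this.

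Copying or cloning could also introduce a false stop or frameshift, but the same error would have to dominate clones from separate reactions. That is unlikely, and your consensus removes sporadic errors.

Finally, the molecule might be an incompletely spliced RNA or a minor isoform, ending before the usual C-terminal VWRPY-type motif. Mature messages should dominate, and nothing here suggests otherwise. If clones differ by whole blocks of sequence, count them separately. If the motif is missing, compare the sequence with the Capitella genome before claiming it has been lost.

I expect your count to match the true length of the C-terminal extension encoded by that transcript, with no systematic shortfall. Exclude the stop codon and state which residue you take as the end of the Runt domain, since that convention can shift the figure by a few residues. An in-frame VWRPY or close variant just before the stop would be good confirmation that you have the complete end.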